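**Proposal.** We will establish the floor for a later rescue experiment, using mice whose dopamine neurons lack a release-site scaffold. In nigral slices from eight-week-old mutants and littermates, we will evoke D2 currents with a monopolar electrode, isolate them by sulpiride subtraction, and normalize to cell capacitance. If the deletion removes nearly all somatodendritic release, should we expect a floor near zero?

**Review.** That expectation assumes that the outcome can be reached in only one way. Where a substitute exists, performance outlasts the mechanism being tested. Mice with poor coordination, for instance, can crawl along a beam about as fast as healthy mice walk it, so a stopwatch misses their impairment.

Peak current is your stopwatch. The electrode also excites norepinephrine axons, which the deletion spares and whose transmitter activates D2 receptors. Sulpiride blocks the response to both sources and cannot separate them. I would expect a raised floor, which you might mistake for dopamine neurons releasing without the scaffold.

Although small in controls, the norepinephrine axon contribution can be about half of a mutant's current, so please measure it in both genotypes. Stimulate once a minute and average three stable peaks. Apply 1 µM UK14,304, an α2 agonist that inhibits release from these axons, for about eight minutes, and average three more. Then switch to 1 µM idazoxan for another eight minutes, looking for recovery to exclude rundown. Define your floor as the mean UK14,304-resistant amplitude in mutants divided by that in littermates, with the uncorrected ratio alongside.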